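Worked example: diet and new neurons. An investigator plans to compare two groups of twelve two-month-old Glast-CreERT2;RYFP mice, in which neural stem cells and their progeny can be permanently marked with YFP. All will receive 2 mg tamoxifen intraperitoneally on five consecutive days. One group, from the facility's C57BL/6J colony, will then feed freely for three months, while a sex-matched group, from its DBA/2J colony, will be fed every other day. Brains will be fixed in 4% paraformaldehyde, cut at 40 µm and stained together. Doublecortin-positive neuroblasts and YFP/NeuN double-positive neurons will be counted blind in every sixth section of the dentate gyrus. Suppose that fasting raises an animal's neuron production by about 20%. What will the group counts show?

My first thought is whether tamoxifen could disturb neurogenesis enough to hide a 20% gain. Both groups receive the same short course, three months before counting, so any shared effect should largely cancel. It would have to persist and specifically block the response to fasting, which seems unlikely.

Then I look at genetic background. Some residual mixed ancestry in a reporter line would mostly add scatter if it were spread across both diets. Here, though, every freely fed mouse comes from the C57BL/6J colony and every fasted mouse from the DBA/2J colony, so diet and strain cannot be separated. These strains differ substantially in adult hippocampal neurogenesis: C57BL/6J is a high producer, whereas DBA/2J is a low one, with fewer neuroblasts and fewer surviving new neurons.

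How large would that gap need to be? A 20% gain is cancelled if the DBA/2J baseline is 1/1.2, or about 83%, of the C57BL/6J baseline. As a rough estimate, I would expect it to be half or less. If I set the fed C57BL/6J count at 100 and the DBA/2J baseline at 30 to 50, fasting brings the latter to only 36 to 60. Recombination efficiency could also differ between the colonies and shift the YFP counts, but correcting for it would leave the real strain difference intact, and doublecortin counts do not depend on it.

I therefore expect the fasted group to show fewer doublecortin-positive neuroblasts and fewer YFP/NeuN neurons, very roughly half the fed group's counts, even though fasting increased each animal's production. The comparison would wrongly suggest that fasting suppresses neurogenesis. I would randomise littermates from one colony to the two diets after tamoxifen, or run both diets in each strain and estimate the effect within strain.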